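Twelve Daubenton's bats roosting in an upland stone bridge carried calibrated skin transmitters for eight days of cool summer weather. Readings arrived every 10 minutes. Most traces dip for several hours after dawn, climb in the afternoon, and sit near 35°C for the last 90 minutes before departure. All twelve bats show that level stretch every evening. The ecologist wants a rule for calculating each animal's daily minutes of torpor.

A tag's reading depends on the bat's body heat, the attachment, and the surrounding air. Each animal therefore needs its own reference, taken while it is warm.

The time before emergence is the usual choice, since bats generally warm up to fly. That reasoning breaks down when animals remain cold for days or depart before their skin registers warmth. The reference then sinks, pulls the cutoff with it, and conceals torpor. Such records call for an upper percentile of all readings, checked against the trace.

At this bridge, however, every bat holds near 35°C for 90 minutes before every flight. The usual reference measures exactly the state it is meant to measure.

Average each bat's pre-emergence plateau readings, then leave room for ordinary variation:

Cutoff = mean pre-emergence temperature − 3°C.

A 35°C plateau gives 32°C. Because one low reading could be noise, require at least two in a row below the cutoff, and add up the minutes in those bouts each day. The margin is a convention, so check whether other margins change the conclusions.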